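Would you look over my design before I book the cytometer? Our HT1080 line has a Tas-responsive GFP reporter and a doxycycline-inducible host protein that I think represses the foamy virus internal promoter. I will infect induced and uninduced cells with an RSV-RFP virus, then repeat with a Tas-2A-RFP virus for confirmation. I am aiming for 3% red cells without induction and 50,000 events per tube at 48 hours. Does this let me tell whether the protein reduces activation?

The usual first move is to compare green percentages among red cells, expecting a baseline of half or more and a drop with both viruses. Neither expectation is safe. RSV-RFP also labels silent or defective genomes, so anticipate a baseline near 10%. The 2A virus shows only cells already making Tas, so its overlap can stay high under strong repression.

Calculate red titer and green share for both viruses. If you are right, the RSV virus should mainly lose share, with a smaller fall in titer, while the 2A virus should mainly lose titer. Those outcomes would agree with each other.

Next, resize the RSV tubes using cells = desired double positives/(red fraction × green share). For 300 events uninduced, you need 300/(0.03 × 0.1), or 100,000 cells. If induction brought both fractions to 0.01, you would need three million, and 50,000 would give only about five events. Pilot each arm, because the baseline is poorly established across constructs and your protein's effect is unknown.

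Before attributing any loss to expression, check integration by counting colonies from a single-cycle vector with a constitutive drug-resistance gene, alongside an integrase inhibitor control.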